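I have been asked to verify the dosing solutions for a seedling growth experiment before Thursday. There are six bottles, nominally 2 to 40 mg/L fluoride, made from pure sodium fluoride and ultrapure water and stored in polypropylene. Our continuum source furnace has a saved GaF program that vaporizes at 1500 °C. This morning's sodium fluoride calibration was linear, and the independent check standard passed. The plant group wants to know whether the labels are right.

I should keep the saved program and read these bottles against the aqueous calibration.

The 1500 °C setting would concern me if I had been given nutrient medium or seedling extracts. Those bring calcium, which probably captures fluorine once the furnace is hot enough to atomize it, and phosphate, whose overlapping absorption grows with temperature. For such samples I would come down to around 1300 °C, where GaF already forms efficiently, and test recovery.

These bottles, however, hold only sodium fluoride and water. There is no calcium or phosphate for the extra heat to act on, and after dilution the samples are chemically the same as my standards. Any sensitivity lost by running above the optimum is lost equally in both. A new temperature scan or standard additions would not change the answer.

I will dilute each solution to about 0.1 mg/L, measure replicates, subtract the reagent blank and divide by the calibration slope. Then I will multiply by the dilution factor and compare with the label, running blanks between bottles as usual.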